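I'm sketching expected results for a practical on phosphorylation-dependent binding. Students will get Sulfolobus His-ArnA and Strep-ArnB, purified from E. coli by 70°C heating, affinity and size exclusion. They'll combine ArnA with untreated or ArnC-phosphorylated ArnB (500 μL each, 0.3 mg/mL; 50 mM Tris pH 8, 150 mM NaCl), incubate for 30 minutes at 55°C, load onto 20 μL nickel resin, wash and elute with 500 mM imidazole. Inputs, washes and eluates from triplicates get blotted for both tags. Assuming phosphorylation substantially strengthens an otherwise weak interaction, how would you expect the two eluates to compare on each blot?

I'd expect similar, strong ArnA bands in both eluates on the His blot. On the Strep blot, the phosphorylated sample should give a much stronger ArnB band, with untreated ArnB faint or undetectable.

ArnA binds the nickel through its own tag, so its recovery shouldn't depend on ArnB. ArnB has to come along with ArnA, whose FHA domain recognises phosphothreonine. Weakly bound, untreated ArnB will mostly stay in the unbound fraction or leave in the early washes, whereas more of the phosphorylated protein will hang on until imidazole releases ArnA.

Is 20 μL of resin enough, though? Each mixture contains 150 μg of ArnA, and typical nickel resins hold roughly 10 to 40 μg per μL, giving about 200 to 800 μg of capacity. That covers it, and both conditions have the same load anyway. The 55°C incubation should also be comfortable for proteins that stayed soluble through purification at 70°C.

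After mixing, each protein is at 0.15 mg/mL, or a few micromolar, so a reasonably tight complex should form in amounts easily seen on a blot. I wouldn't draw complete ArnB recovery, since phosphorylation may be partial and some complex will dissociate during washing.

For your sketch, show matching inputs, matching His bands in the eluates, and a faint versus strong Strep band. Across the triplicates, students should find a consistently higher eluted Strep-to-His ratio after phosphorylation.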